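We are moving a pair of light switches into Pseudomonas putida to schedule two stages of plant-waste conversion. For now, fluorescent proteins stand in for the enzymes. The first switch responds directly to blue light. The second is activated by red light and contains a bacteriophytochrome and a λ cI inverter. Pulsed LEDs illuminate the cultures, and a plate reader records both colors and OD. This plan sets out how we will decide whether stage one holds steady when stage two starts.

These signals are generated while an unmeasured protein changes in the background. Until stage two starts, cI is abundant, and red light then lowers it. In E. coli, high cI can depress a circuit never designed to respond to it. Stage one might therefore climb when stage two starts, which a test looking only for a burden-related drop would miss. Evidence is slight even in E. coli, and the effect must be checked afresh in this host.

1. We will record the predicted state of all intermediate regulators for each illumination, flagging high-cI conditions as candidates for reduced stage-one expression.
2. We will verify that only one switch uses cI. Two such inverters would pool their repressor and act as an AND gate requiring both colors.
3. Both reporters will be read over a two-color intensity grid with zeros. Average dose will equal peak intensity multiplied by duty fraction. We will sample around 1–2 µW/cm² of red, where such sensors can be half activated, and check for activation by bright blue.
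4. With blue fixed at an inducing level, we will divide stage-one fluorescence per OD, after background correction, with stage two on by the same quantity with stage two off. A quotient above one suggests suppression linked to cI, whereas one below suggests output cost. A quotient close to one is compatible with no coupling or offsetting effects.
5. The deciding comparison will use the same red sensor with its inverter removed. Disappearance of the dependence will implicate the inverter. Removal reverses the response and can cut peak output severalfold, so burden will differ.
6. As unproven follow-ups, we will delete only the inverter's reporter, which should preserve suppression while removing reporter cost, and try a DNA-binding-defective cI to ask whether binding is required.

We will repeat the measurement with the real enzymes, whose burden may dominate.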